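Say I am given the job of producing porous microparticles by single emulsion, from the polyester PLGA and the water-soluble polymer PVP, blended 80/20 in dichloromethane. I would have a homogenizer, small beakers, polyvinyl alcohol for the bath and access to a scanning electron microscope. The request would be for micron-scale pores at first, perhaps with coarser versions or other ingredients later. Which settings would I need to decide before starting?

My instinct would be to think hard about the blend and add whatever volume is easy to pipette. That would be a mistake, because the same 80/20 solution makes quite different particles depending on its proportion to the water. One volume per hundred gives submicron pores, two to two and a half give micron-scale pores, and three or more give small pores or none. So my first decision is to work at 2%.

The remaining settings just need to be serviceable. I will take 85:15 PLGA of 0.6 dL/g and PVP K12, at a combined 200 g/L. I will inject 0.6 mL into 30 mL of 0.5% w/v polyvinyl alcohol, with one minute of homogenizing at 10,000–13,000 rpm. The dichloromethane can evaporate at room temperature overnight. Freeze-drying, washing out the PVP and sieving to 40–100 µm finish the batch.

For coarser versions, I will leave the 2% alone and shift the blend toward PVP. I can expect several microns at 70/30 PLGA/PVP and tens of microns at 40/60. A short etch opens pores further. That means half a minute to three minutes in 0.25 M sodium hydroxide and ethanol, mixed 30/70 by volume, followed by fiftyfold dilution with water. I must not drift to five minutes, which destroys the cores of 70/30 particles. Nor can I rely on etching to repair a wrong ratio, since 1% particles keep mostly submicron pores and those made near 3% stay fairly dense.

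With a new solvent, grade or pore former, 2% becomes only my first guess. In that case, or whenever pores look too fine, I will compare 1%, 2%, 2.5% and 3% using a single stock, a single speed and matched beakers. I will measure surfaces and fracture faces by electron microscopy. If the middle wins, I will replicate it and keep it. If an extreme wins, I will go further that way. If they tie, I will stay at 2% and work on PVP content or etching.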